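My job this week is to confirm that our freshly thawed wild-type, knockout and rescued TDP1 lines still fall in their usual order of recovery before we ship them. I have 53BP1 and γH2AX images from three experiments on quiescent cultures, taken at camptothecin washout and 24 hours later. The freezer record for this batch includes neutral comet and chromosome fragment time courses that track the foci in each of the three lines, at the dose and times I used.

The useful detail is in the freezer record, where every one of these lines has physical break measurements that follow its foci under my conditions.

I would hesitate to order unfamiliar mutants by staining. A genotype can shed both markers while its breaks stay open, and since the markers share a pathway, their agreement would not reassure me. That worry applies when nobody has tied the signal to the state of the DNA in that genotype. Here it has been done for the whole set, including the rescued line, whose clean nuclei I would otherwise question most. I have changed neither the cells nor the treatment.

I'll count foci as usual, then. I'll blind the filenames, hold the detection threshold constant within each experiment, and subtract the vehicle mean from the treated mean at each time. Then I'll compare the 24-hour excess across lines, treating each experiment as one replicate. If the familiar order holds, the cells can ship with a copy of their validation record. This check needs no new comets.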